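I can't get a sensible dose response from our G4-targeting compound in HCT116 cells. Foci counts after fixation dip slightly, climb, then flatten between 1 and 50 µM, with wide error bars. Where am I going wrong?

My best bet is that toxicity and saturation are flattening the top of your curve, while the dip is noise. Check these in order:

1. Plot cell number and DAPI content from your existing images. If cells disappear or arrest, shorten treatment to 2 to 6 hours and compare within cell cycle phases.

2. Measure integrated nuclear intensity. If it keeps rising while counts flatten, foci are merging, so use intensity or z-stacks.

3. Look for precipitate at high doses, and match DMSO throughout.

4. If the dip recurs, test for competition with your probe by adding compound after fixation.

Then run eight doses from 0.03 to 30 µM in three independent experiments, each normalized to vehicle, with pyridostatin as a positive control. A plateau that survives these checks is probably real saturation.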